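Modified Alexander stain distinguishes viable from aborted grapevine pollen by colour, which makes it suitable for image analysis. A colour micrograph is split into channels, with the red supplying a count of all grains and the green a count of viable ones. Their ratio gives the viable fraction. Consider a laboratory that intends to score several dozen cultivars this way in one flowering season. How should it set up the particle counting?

A hasty count with one low size cutoff can overstate viability, and by different amounts in different cultivars. Small fuchsin-stained blobs, common in Muscat Ottonel for example, register in green but not in red. Each one counted enlarges only the numerator.

Measure aborted grains, viable grains and blobs across the cultivars. Set the red minimum area low enough to retain aborted grains, and the green minimum just below the smallest viable grain. Analyse a few images per cultivar, including the richest in blobs, with equal minima and then with green raised. Inspect what is lost, and compare both results with hand counts within each cultivar.

Retain the higher minimum if it improves agreement and removes only blobs, debris or aborted grains. Reduce it if viable grains are lost. One cutoff suffices when both runs are identical and match the hand count. Where size cannot separate blobs from viable grains, count by hand.

Fiji's PollenCounter macro, with contrast and saturation suitably adjusted, agrees closely with hand counts across many grapevine cultivars. That accuracy belongs to the complete procedure, so copy it whole, derive the areas for your optics and run this check.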